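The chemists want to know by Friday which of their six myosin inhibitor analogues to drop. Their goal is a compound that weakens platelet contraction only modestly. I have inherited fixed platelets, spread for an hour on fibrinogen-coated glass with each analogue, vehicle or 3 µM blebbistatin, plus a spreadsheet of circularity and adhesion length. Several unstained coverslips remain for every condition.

Ranking by this spreadsheet could discard exactly the compounds they want, since mild inhibition loosens molecular packing while sparing shape and adhesion length. I will stain the spares together. STORM will give me vinculin nanocluster area and localisations per cluster area. STED will give me background-subtracted actin intensity per bundle width and myosin IIA cluster intensity. I will keep analogues that produce larger, sparser vinculin clusters, lower actin intensity per width and dimmer myosin than vehicle. Support for these markers is limited, so I will check the blebbistatin benchmark and confirm force on microposts.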